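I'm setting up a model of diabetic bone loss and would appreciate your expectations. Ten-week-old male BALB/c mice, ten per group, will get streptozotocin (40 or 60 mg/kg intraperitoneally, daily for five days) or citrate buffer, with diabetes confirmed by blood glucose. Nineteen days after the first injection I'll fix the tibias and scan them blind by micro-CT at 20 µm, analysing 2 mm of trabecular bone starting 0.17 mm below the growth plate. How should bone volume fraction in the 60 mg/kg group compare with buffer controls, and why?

Five doses at 60 mg/kg should make most of your mice diabetic, leaving roughly one to two weeks of hyperglycaemia before collection. That is short, but trabecular bone turns over quickly at this age.

Your groups will also differ in growth, so a fixed 2 mm window might sample different anatomy. However, tibial elongation is already slow at ten weeks, and any length difference should be only a few percent at most, too little to explain substantial loss.

Scanning error won't cancel perfectly either. Trabeculae are only about two or three voxels thick at 20 µm, so thinner or less mineralised ones will drop below a shared threshold more often. That could exaggerate a deficit, but is unlikely to create or reverse one. Treated mice will probably also lose weight, which contributes to real bone loss and means you can't attribute it all to glucose.

I expect clearly lower bone volume fraction at 60 mg/kg than in buffer controls, as a rough estimate by 20–50% in relative terms, with thinner trabeculae. The main reason is reduced bone formation: beta-cell destruction removes insulin's anabolic support, and hyperglycaemia, lower IGF-1 and weight loss further suppress osteoblasts, so resorption outpaces formation without needing to increase.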